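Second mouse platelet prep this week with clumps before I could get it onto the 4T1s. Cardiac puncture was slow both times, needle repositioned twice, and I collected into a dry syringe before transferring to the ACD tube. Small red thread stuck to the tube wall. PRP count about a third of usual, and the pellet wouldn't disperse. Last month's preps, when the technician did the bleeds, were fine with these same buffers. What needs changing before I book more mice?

The blood is clotting during collection. That red thread is fibrin, and a slow draw into a dry syringe explains the lost platelets, so keep your buffers.

1. Preload the syringe with ACD, about 150 µL for 1 mL total, and wet the needle with it.
2. Use a 23 to 25G needle, make one entry and pull gently, since repositioning releases tissue factor.
3. Remove the needle before transferring, invert gently straight away and keep it at room temperature.
4. Stop when flow stalls, and discard any sample with a clot before pooling.

Ask the technician to do or supervise the next bleed, and practise on surplus cadavers first. If cardiac puncture stays awkward, drawing from the vena cava under terminal anaesthesia is often cleaner, provided your protocol covers it.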